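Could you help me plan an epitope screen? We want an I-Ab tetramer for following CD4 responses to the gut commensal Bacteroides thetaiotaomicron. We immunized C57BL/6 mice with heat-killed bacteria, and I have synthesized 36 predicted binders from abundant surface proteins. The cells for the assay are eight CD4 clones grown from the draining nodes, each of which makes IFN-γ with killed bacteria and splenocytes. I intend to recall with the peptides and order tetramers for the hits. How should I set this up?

Go ahead with peptide recall. Screening after whole-bacterium immunization can miss good epitopes when you plate bulk CD4 cells, probably because the response is divided among so many specificities that each is rare. That calls for priming with peptides and recalling with bacteria. You are plating clones, however, so every T cell in a well shares one specificity. Their response to killed bacteria also establishes that their epitopes can be naturally processed.

1. Rest the clones after their last stimulation until background IFN-γ is low.

2. Divide the peptides into twelve pools of three. Plate each clone with 300,000 irradiated naive splenocytes per ELISpot well. Titrate the clone from a few hundred cells upward, since the numbers used for bulk cells would saturate the membrane.

3. Add pools at 25 µg/mL per peptide. Include separate wells with no antigen, an irrelevant peptide, killed bacteria and ConA.

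4. Develop for IFN-γ after about 46 hours and subtract the no-antigen counts. Retest members of positive pools individually over a dilution series.

5. Check each hit for a strong second binding register, which would make its tetramer ambiguous. Order two tetramers if you have suitable hits and funds, and confirm that each stains its own clone but not a clone of another specificity.

6. Colonize fresh mice orally and magnetically enrich tetramer-binding cells from the mesenteric nodes. Require more CD44-high CD4 binders than in sham-treated animals, with minimal CD8 staining. This establishes whether gut colonization primes the specificity you obtained by injection.

If a clone responds to bacteria but to none of the pools, its epitope is probably outside your 36 predictions, and you should widen the list.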